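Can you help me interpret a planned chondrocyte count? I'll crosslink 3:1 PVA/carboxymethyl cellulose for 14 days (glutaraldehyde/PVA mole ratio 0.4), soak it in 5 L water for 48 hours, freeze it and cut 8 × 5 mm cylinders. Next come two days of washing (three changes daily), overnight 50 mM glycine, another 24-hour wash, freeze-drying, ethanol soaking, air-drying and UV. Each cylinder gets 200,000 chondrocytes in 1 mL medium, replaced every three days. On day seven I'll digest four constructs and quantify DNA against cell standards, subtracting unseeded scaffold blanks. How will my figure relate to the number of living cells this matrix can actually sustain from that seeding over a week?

If your count proved misleading despite good standards and blanks, I would first suspect residual glutaraldehyde killing cells that the matrix could otherwise support. Neither control would reveal that. However, a small molecule diffuses out of a 5 mm hydrogel over roughly hours, and you allow days of repeated washing. Glycine also caps the bound aldehydes that washing cannot remove, so substantial toxicity is unlikely.

Next I would ask whether the DNA represents living cells. Trapped dead cells could inflate the count, but early casualties have days to detach and degrade, with two medium changes. Poor recovery could lower it, but neutral PVA and anionic carboxymethyl cellulose have little affinity for DNA, and pores that admitted cells will admit protease. Digesting a known cell number with a blank scaffold would check recovery.

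Finally, each cylinder occupies only about 0.25 mL, so many cells in your 1 mL will settle outside it. That genuinely reduces the population established by this seeding, and you will count it correctly if you lift the constructs into fresh tubes for digestion.

Your figure should therefore reasonably approximate the living cells the matrix sustains at day seven from that seeding, perhaps with a small contribution from dead cells. It may well be below 200,000 and does not represent the scaffold's maximum capacity.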